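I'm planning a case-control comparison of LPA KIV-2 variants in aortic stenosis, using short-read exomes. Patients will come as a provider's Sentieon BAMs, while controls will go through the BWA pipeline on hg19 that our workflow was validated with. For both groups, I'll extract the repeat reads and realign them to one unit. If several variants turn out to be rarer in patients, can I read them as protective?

First remap all the patients' reads to the whole genome with the controls' exact BWA version, options and reference. As planned, disease status coincides with alignment pipeline. At KIV-2, extracting from Sentieon exome alignments for a BWA-based workflow loses substantial accuracy, and single-unit realignment cannot retrieve reads that extraction missed. Your apparent protection could therefore come from processing alone.

After remapping, apply the same subtype and extraction rules to both groups and call again. Treat a variant as a candidate for protection only if the difference survives.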